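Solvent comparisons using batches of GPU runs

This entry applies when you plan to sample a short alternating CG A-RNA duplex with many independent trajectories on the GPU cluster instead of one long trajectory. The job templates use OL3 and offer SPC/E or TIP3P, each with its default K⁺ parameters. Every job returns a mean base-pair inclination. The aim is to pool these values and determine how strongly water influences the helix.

Divide the batch among all four combinations of water model and ion set. Much of the extra 1–2° from the SPC/E template comes from its ions, and adding trajectories to the two default templates only measures the mixed effect more precisely.

1. Copy each template and give it the other's K⁺ parameters. Swapping both ways reveals whether the ion effect depends on the water.
2. Fix box size and ion numbers across all four, so that concentration adds no further difference.
3. Discard equilibration from every job and omit two base pairs at each end, because starting structures and fraying distort averages.
4. Within each water, subtract mean inclination with TIP3P ions from that with SPC/E ions. Average the two results to obtain the ion effect with water held fixed.
5. Subtract this from the SPC/E-minus-TIP3P gap between the default templates, since that gap contains both effects.
6. Report the remainder as the average water effect, beside the ion effect. If the two swaps disagree beyond the noise among jobs, credit both components and list each swap.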